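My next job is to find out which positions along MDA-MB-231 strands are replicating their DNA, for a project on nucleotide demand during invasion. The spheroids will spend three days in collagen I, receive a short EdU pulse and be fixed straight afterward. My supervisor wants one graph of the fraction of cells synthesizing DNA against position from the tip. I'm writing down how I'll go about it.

The detail that matters is that the graph is about DNA synthesis, with fixation straight after the pulse. EdU measures exactly that, and immediate fixation records the labeled cells close to where they took it up.

The trouble with EdU in these strands comes when someone uses it to locate divisions. Cells can replicate at the rear and drift tipward during G2, so that mitoses lie ahead of synthesis. That result varies among labs, and anyone mapping divisions should check it against a mitotic stain. My supervisor is asking where replication happens, and a cell's later movement doesn't change the answer. I can use the ordinary assay with nothing added.

1. I'll set up independent preparations of spheroids in 4.5 mg/mL collagen I and let them invade for the planned three days.
2. I'll pulse with 10 µM EdU for 2 hours at 37 °C, keeping the timing the same for every gel.
3. I'll fix immediately in 3.7% formaldehyde, with the fixative ready before the pulse ends.
4. I'll permeabilize with 1% Triton X-100, run the EdU detection reaction and counterstain the nuclei so that I can count unlabeled cells too.
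5. I'll collect stacks through the strands, call each tip cell rank 1 and score up to eight cells back, pooling ranks 5–8.
6. At each rank, I'll divide the number of EdU-positive nuclei by the total number of nuclei scored. I'll do this separately for each preparation and then plot the average with its spread.

I expect more labeling among followers, and if I see it, it will mean that a larger share of them are synthesizing DNA. That is the information the nucleotide project needs. I'll label the axis "EdU-positive fraction" and hand over the graph as a map of DNA synthesis along the strand.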